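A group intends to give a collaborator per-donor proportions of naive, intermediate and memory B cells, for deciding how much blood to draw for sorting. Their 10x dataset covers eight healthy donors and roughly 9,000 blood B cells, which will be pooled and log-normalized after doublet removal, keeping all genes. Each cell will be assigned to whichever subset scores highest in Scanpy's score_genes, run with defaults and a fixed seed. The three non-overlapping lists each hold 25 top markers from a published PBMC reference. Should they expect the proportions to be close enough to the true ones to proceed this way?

Roughly 9,000 cells gives about 1,100 per donor if recovery is even, enough to estimate a 10% subset to within about two percentage points. Sampling is therefore adequate for planning a blood draw. Doublets are being removed, keeping all genes provides a sensible background pool, and the seed makes the result repeatable.

What is being repeated, though? The function returns the average expression of a list minus that of control genes drawn from similar expression bins. This can rank cells along one signature. Choosing the highest of three scores additionally assumes that a given value means equally strong evidence for each subset.

Does anything establish that? Equal list lengths do not, and neither does the absence of overlap. Background subtraction adjusts for typical abundance, but does not equalize the spread of the scores or place their crossings at biological boundaries. A list of abundant, sharply changing genes can swing widely while a list of sparse genes barely moves.

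That might matter little for distinct lineages, where the correct score wins easily. These subsets are closely related, however, and intermediate cells share features with both neighbors. Small offsets could move many cells across a boundary. Published markers identify informative genes, but do not carry over the reference's classification rule.

Would the error be tolerable for this purpose? If naive cells make up 65% and a tenth are called intermediate, a true intermediate fraction of 10% becomes 16.5%, absent offsetting errors. A draw calculated from that would yield about 40% fewer intermediate cells than expected. The actual bias could be smaller, but its size and direction are unknown, and eight donors would not average away a shared scoring error.

They should not rely on the highest score for these proportions. They should instead transfer labels from the annotated cells of the PBMC reference, using a classifier that learns the boundaries between subsets, and tabulate by donor. Because intermediate identity will remain somewhat uncertain, they should size each draw from the confidently assigned fraction of the rarest subset needed.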